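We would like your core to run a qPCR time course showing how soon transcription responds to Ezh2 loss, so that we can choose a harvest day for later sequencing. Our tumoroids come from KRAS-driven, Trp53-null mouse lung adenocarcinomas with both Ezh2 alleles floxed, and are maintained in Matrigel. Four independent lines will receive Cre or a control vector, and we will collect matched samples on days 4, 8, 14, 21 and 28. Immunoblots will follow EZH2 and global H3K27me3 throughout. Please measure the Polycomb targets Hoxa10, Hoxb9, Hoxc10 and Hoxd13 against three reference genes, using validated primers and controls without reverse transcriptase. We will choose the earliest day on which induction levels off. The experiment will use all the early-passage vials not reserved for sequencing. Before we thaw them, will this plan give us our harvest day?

After Cre acts, existing EZH2 must decay and H3K27me3 must be removed or diluted through division, so days 4 to 28 are a sensible span. Matched controls cover drift in culture, and your reference genes and controls without reverse transcriptase cover the main qPCR errors. Cells that escape deletion could take over late, but returning EZH2 on your blots would warn you.

My concern is how much of the response these four genes can report. All lie in Hox clusters, which are among the most heavily repressed Polycomb domains. Such regions can stay silent through PRC1, residual methylation by EZH1 or, in tumours, DNA methylation, even after global H3K27me3 has collapsed. They also need activators that lung tumour cells may lack. Genes with poised promoters and activators already present can respond much sooner. Your panel is therefore close to four measurements of one unusually resistant kind of target.

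Suppose those poised genes rise by day 8 while the Hox genes climb until day 21. All four lines could agree beautifully, and you would harvest nearly two weeks after the first response, when secondary changes and selection have had time to mix with it. If the Hox genes stay silent or never level off, you would have no day at all. The blots cannot settle this, since they show when the mark goes without showing which transcripts follow.

We could add other known targets, but we would be guessing which respond in your lines. Shallow 3′ sequencing of the forty samples you already intend to collect would avoid that guess. It adds expense, but uses no further vials.

I cannot be sure that the Hox genes will lag here, but the present plan could not tell you if they did, and you cannot repeat it. Thaw the cells and keep your schedule, while reserving RNA from every harvest for that shallow survey. Then choose the earliest day when H3K27me3 is depleted and a broad set of Polycomb targets has risen across the lines.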